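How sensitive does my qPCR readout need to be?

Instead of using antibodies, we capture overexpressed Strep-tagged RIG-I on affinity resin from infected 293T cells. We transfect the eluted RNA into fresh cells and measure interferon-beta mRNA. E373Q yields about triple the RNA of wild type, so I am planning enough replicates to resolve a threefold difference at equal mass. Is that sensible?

Design the assay to distinguish the mutant sample from background, because it will probably induce almost nothing. Your threefold estimate assumes that viral RNA is still captured normally. Without hydrolysis, RIG-I cannot let go of abundant host RNA, which apparently takes the place of viral ligands. Changing the resin or readout should not undo that.

Run an irrelevant-protein eluate from infected cells, and dilute wild-type RNA until its response disappears. If the mutant matches the blank, report its activity as below the last detectable dilution. The exact gap needs measuring in your system.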